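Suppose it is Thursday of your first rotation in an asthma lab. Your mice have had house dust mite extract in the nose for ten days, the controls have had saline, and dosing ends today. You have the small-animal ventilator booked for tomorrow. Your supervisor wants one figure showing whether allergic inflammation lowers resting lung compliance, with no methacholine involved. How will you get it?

You will be tempted to run oscillometry and go home. But expect a difference of about 3% that way, which takes well over a hundred mice per group to detect. A partial loop from 3 to 40 centimeters of water gives you about 6%. Start from degassed lungs and cover the full range, and you can expect about 35%, detectable with around four per group. Why? Probably because every lung now begins with the same air volume. That choice matters more than anything else I say today.

So keep tomorrow's booking, because you want to be within three days of the last dose. By day ten, about half the deficit is gone.

First, finish any oscillometry and partial loops, since the mouse will not survive degassing. Second, under deep anesthesia, ventilate with pure oxygen for about five minutes and block the airway for about five more. Third, inflate slowly to 40. What you delivered is total lung capacity. Fourth, deflate to minus 10. What remains is residual volume, and subtracting it from total capacity gives vital capacity. Fifth, divide volume change by pressure change along the straight part of deflation, around 3 to 7, using one window for everybody. That is your primary outcome. Sixth, report deflation volume at a pressure of 10 as a percentage of total capacity.

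Check those times and that window against your instrument, and look for leaks or leftover gas. Total capacity should be down about a quarter, and compliance should fall as lavage eosinophils climb. These expectations come from one laboratory's female BALB/c mice, so pilot anything different.

Finally, name the maneuver in your legend. A low value may reflect fluid in the airspaces, so it proves neither stiffer tissue nor hyperresponsiveness. And if all you have is unchanged oscillometry, never tell your supervisor that compliance is normal.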